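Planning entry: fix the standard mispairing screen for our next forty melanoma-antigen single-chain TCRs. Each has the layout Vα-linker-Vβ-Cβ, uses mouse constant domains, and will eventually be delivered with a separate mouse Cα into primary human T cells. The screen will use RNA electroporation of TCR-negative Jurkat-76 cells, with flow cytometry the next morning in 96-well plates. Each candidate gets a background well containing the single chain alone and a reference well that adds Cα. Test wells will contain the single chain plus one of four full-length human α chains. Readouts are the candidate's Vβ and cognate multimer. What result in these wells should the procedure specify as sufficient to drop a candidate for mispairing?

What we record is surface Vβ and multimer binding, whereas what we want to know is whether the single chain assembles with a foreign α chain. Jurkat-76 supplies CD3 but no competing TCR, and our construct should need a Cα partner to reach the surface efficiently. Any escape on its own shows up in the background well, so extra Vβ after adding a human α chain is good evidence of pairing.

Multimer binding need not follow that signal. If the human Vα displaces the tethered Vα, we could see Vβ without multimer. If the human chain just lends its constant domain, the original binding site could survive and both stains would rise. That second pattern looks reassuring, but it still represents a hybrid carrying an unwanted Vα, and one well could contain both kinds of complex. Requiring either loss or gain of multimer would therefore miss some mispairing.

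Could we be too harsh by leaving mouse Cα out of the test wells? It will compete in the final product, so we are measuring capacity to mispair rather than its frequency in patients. Inside the endoplasmic reticulum of a test cell, the human α chain and our single chain each meet only one possible partner. Even a poor fit could then yield surface receptor. In a primary T cell, endogenous β also captures that α chain, so two competitors are missing here. Would capacity alone distinguish any of our forty?

Principle says the signal is inflated, but not by how much. It took experiments to show that lone α chains rescue it readily, and that added β often removes most of the staining. Few constructs underlie that expectation, so paired wells with and without β should show whether ours follow it. The β must come from another Vβ family. Once Cα is present, Vβ staining also counts correct receptors, so there we should ask how much multimer binding survives.

We should specify that nothing in the present wells is sufficient, since we would risk discarding sound candidates. Add full-length β to the test mixtures, with and without Cα, and reject only for mispairing that survives competition. With no established cutoff, settle close calls in primary T cells.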